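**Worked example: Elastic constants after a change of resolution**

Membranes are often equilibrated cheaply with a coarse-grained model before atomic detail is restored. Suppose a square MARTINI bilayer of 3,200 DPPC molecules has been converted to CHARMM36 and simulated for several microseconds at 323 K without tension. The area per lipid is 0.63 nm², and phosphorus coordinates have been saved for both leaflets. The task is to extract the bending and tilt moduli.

Such a conversion causes trouble when the original box is only just large enough. The leaflets of CHARMM36 DPPC decouple at qd ≈ 0.82 nm⁻¹, about a quarter below the MARTINI value, and the fitting window q < 0.9qd can then contain too few wavevectors for three parameters.

Here the side is L = √(3,200 × 0.63/2) ≈ 32 nm. The permitted magnitudes, (2π/L)√(i² + j²) for integers i and j, begin near 0.20 nm⁻¹, and eight lie below 0.74 nm⁻¹. Since four are required, the inherited box is ample and the existing trajectory can be analyzed directly.

Transform the two phosphorus surfaces and form C(q) = Re⟨h₊(q)h₋(q)*⟩. Obtain the bending modulus κ, the tilt modulus κθ and qd together from

L²q⁴C(q)/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴].

As always, adjust the window to the fitted qd. Judge uncertainty by shifting the range and comparing modes of equal magnitude, paying particular attention to the longest waves, which are the slowest to converge.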